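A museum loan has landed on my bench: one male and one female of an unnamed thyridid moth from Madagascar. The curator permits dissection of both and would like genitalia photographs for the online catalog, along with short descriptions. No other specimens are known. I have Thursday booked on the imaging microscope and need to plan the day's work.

What a finished preparation contains depends on how it was handled. Some female mimallonids have pouches flanking the papillae anales that hold loose, apparently male-derived setae, and extension alone can nearly empty them. Support for this is sparse, and thyridids may have nothing comparable. With only one female, though, I can't clean and extend her and then ask what was there. My order will be as follows.

1. I'll start with the male, searching his valve bases, membranous pockets and any storage fluid for thick, loose setae, and photographing them with little handling.
2. I'll lift the macerated female into clean water, using her own dish and tools so that I can't introduce his setae.
3. I'll photograph her terminalia submerged and still retracted, from above and below, before I brush, squeeze or flush. This is the step I can never repeat, so these must be publishable focus stacks. Only obstructing scales may come off.
4. I'll note where any pouches lie and how full they are, stating that left and right are the animal's.
5. While she is soft, I'll stroke the segments slowly rearward with a brush under the microscope. Anything expelled goes into a labeled microvial for that side.
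6. I'll retake both views and compare them with the first pair for losses. The extended views also show how pouches relate to the apophyses posteriores.
7. I'll then clean, stain lightly and take the catalog photographs, sparing any sacs on the apophyses. She goes into glycerol with her vials, and both states get published if they differ.

I'll compare recovered setae with those of both moths for length, thickness and shape, and look for sockets suggesting that they grew in place. I'll inspect both pouch walls before calling anything asymmetrical, and describe contents separately. If slow extension reveals no pouches or lodged material, ordinary preparation will do.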